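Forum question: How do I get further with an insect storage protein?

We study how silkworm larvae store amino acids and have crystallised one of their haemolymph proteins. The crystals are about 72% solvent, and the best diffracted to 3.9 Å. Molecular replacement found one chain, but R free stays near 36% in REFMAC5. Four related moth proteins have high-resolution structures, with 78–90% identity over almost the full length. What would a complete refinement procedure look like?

Best answer: Solvent-rich crystals are often loosely packed, so their diffraction fades early and leaves few observations per atom. Extra information helps, but you have to choose it carefully.

Above all, use MAKE HYDROGEN NO throughout. Riding hydrogens appear to offer sterics at no cost in parameters, yet below this level of detail, meaning anything worse than 3 Å, they normally worsen R free by around half a point and occasionally by much more. Retain automatic X-ray weighting too, as a small fixed weight usually loses a little.

1. Take homologues with at least 75% coverage and identity, ideally over 85% identity. Rank them by global plus local r.m.s.d. to your model, lowest first, and generate restraints with ProSMART.
2. Run 40 cycles with those restraints and no jelly-body. Enter EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. Feed the result into 20 cycles with jelly-body at sigma 0.01 and no external restraints. This lets the borrowed geometry adjust to your crystal.
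4. Repeat using the nearest one, two and three homologues, the most different one, two and three, and all four. Also try backbone hydrogen-bond restraints, and jelly-body by itself.
5. Pick the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Calculate c as the range of R free divided by the range of percentiles, or use zero if the percentiles are all equal.
6. Confirm that Ramachandran statistics improved, and rebuild where difference maps demand it. If progress stops, redo molecular replacement with other conformations.

Expect a drop of two or three points, slightly flattered by picking among many runs. Support for this advice is limited to single chains in an older REFMAC5 release, and the hydrogen effect is unexplained, so check it by rerunning your winner with hydrogens.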